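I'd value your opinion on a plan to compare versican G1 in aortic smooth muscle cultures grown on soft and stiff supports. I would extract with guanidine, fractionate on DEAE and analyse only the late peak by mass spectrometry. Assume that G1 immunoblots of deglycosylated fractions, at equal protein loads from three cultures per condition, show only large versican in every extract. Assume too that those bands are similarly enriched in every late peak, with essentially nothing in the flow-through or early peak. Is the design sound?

Your design is sound. Relying on the late peak becomes a problem when a good share of G1 has been cut free of the glycosaminoglycan-bearing core, as in aneurysmal human aorta. The gradient then separates that small fragment, versikine, from the material being analysed, and greater cleavage can be mistaken for lower abundance.

On the blots you describe, G1 belongs to large molecules under both conditions, and the late peak enriches them under both. There is no appreciable pool of small G1 for the column to remove. You can take the benefit of enrichment without adding mass spectrometry runs on unfractionated extract.

I would proceed as follows.

1. Dialyse the guanidine extracts against 20 mM HEPES, 150 mM NaCl, pH 7.5.
2. Load them on DEAE and apply the same salt gradient to every sample.
3. Follow the elution by absorbance at 280 nm and a dimethylmethylene blue assay. Workable windows are 250–600 mM NaCl for the early peak and 650–900 mM for the late one. Keep the pooling the same as for your blots, since they are what justifies the choice of fraction.
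4. Deglycosylate each late pool, add trypsin at 1:10 enzyme to protein, and leave it overnight at 37 °C.
5. Acquire the soft and stiff samples in mixed order, with the same loading and normalisation throughout.
6. Compare the intensities of peptides that map to G1, and give the overall versican value with them. Sparse coverage across the glycosaminoglycan-rich middle of the protein is normal and does not undermine the G1 comparison.

Go ahead with the late peak alone, and use it for your comparison of the two supports.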